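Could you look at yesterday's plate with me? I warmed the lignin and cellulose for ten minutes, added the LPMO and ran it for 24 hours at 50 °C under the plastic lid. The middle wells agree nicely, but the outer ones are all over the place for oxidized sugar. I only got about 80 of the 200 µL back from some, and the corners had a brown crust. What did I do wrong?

Your outer wells dried down. A loose plastic lid won't hold in water for 24 hours at 50 °C, and the edges lose it fastest. Going from 200 to 80 µL concentrates everything about 2.5-fold, and the brown crust is almost certainly dried lignin and cellulose. The ten-minute warm-up was fine.

Discard the outer results, since drying changed the reaction itself and a volume correction won't undo that. The middle wells are usable if they're still close to 200 µL.

Next time, use a heat seal or firmly applied adhesive foil rated for the temperature, with a heated lid if you have one. Put reactions in the inner 60 wells and fill the perimeter with water. Leave headspace, because the reaction needs oxygen. A deep-well plate helps with that and keeps the shaking slurry off the seal. Cool and spin the plate before opening it to recover the condensate.

You can test the seal overnight with water alone, weighing the plate before and after and checking the corners. Aim to lose less than about 5% of the liquid. If you can't manage that, switch to 2 mL screw-cap tubes with O-rings.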